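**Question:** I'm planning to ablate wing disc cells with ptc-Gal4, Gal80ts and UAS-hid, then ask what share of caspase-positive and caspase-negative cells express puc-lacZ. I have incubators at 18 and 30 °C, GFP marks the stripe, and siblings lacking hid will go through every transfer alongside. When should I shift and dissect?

**Best answer:** Most people would worry that warming itself activates JNK, but your siblings will reveal that. I'd look instead at your reliance on a marker in badly disturbed cells. Such cells often stop displaying what we recognise them by, and so drop out of the positive count. Brain immune cells that develop without the actin regulator Arp2/3 are an example: some lose much of a standard surface marker, for unproven reasons, so routine sorting risks discarding the most altered.

Your vulnerable marker is puc-lacZ, which is depleted in advanced apoptosis, probably by dying itself. After a 16 h pulse plus recovery, your caspase-positive share would come out too low, making JNK look like a survivors' response.

Use 6 h at 30 °C followed by 6 h at 18 °C, which labels both populations, even if it kills less. Don't skip the recovery, because the reporter appears hours after caspase and shows little induction straight after that pulse.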